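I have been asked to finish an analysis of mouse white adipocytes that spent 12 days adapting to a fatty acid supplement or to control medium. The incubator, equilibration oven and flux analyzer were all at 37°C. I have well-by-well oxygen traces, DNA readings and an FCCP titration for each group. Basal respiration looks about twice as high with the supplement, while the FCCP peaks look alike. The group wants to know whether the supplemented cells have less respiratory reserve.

A raised baseline under an unchanged peak makes me pause, because it can mislead when adipocytes have lived for days at 31°C and are then measured at 37°C. Their basal increase survives the warming, but a maximum that would exceed the controls' at 31°C can look ordinary. Such an experiment needs both groups measured at both temperatures.

These cells, though, were grown, equilibrated and measured at 37°C. They adapted to a medium, and none was assayed above its culture temperature. A 31°C run would only introduce acute cooling, so I will do the usual analysis.

1. I will check the traces for failed injections and confirm from the titrations that each group received an FCCP dose that gave its highest rate.
2. For each well, I will take the rate remaining after rotenone and antimycin as its background.
3. I will subtract that background from the initial rate to get basal respiration, and from the FCCP peak to get maximal respiration.
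4. I will calculate reserve as maximal minus basal, well by well.
5. I will divide these values by each well's DNA, since 12 days in different media could have changed cell numbers.
6. I will average replicate wells within each independent culture, then estimate the difference between groups for all three parameters, with confidence intervals. The interval for the maximum will tell me how large a change I can exclude.

If the pattern holds after correction and normalization, I can take it at face value. I will write that the supplemented adipocytes respire faster at baseline, reach a similar maximum, and consequently have less spare capacity under these conditions. The methods section will give 37°C for both culture and assay, and I can finish with the files I already have.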